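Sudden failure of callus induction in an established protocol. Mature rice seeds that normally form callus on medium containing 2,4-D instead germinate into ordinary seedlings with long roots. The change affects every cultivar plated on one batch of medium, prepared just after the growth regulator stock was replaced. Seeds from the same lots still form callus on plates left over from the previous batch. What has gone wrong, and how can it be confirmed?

The batch almost certainly lacks enough active 2,4-D, which would otherwise suppress those long roots. The new stock is probably too dilute, incompletely dissolved or the wrong compound. Alternatively, it was left out of the medium.

Check the label, weighing record and dilution, and look for crystals in the bottle. Make a fresh 1 mg/mL stock, dissolving the powder fully in a little 1 M NaOH or ethanol before adding water.

To confirm, split one batch of medium three ways: no 2,4-D, suspect stock and fresh stock, both at your usual dose (typically 2 mg/L). Include leftover good plates and compare after 7 to 10 days. If only the fresh stock restores callus, discard the suspect one. If both work, the error was in that medium batch. If neither works, replace the powder.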